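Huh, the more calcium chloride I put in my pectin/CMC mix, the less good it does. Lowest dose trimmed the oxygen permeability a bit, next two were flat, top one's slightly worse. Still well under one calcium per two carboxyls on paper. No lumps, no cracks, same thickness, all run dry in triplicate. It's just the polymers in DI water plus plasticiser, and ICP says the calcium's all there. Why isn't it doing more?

Most likely the calcium chloride is acidifying your unbuffered mix. Calcium bridges ionised carboxyls, and each addition can push the pH towards pectin's pKa of about 3.5, where only half are ionised. ICP only shows that calcium is present, not that it is bridging chains.

I'd consider these, in order:

1. You have fewer usable sites than you calculated. Measure the casting solution's pH at each dose. If it falls below about 4, swap in equimolar calcium propionate (1.68 g per gram of anhydrous chloride, 1.27 g per gram of dihydrate) or acetate. These weakly basic salts give about pH 4.4 to 5, though the mix will be thicker. The barrier gain doesn't hold for every formulation, so check against a chloride control. Dilute NaOH to pH 5 is another option. Also, esterified pectin groups don't count and CMC binds calcium relatively weakly. If the pectin is high-methoxyl, switch to low-methoxyl.
2. The dry test hides the benefit. Dry pectin/CMC is already tightly hydrogen-bonded, and crosslinking also restrains swelling, which a dry test never challenges. Run zero, lowest and highest calcium at 50% and about 75% RH. If calcium helps there, choose the dose from those results.
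3. Extra calcium sets the network before the chains can pack, and leaves more salt behind. That could explain the slight worsening, even without lumps. Cast without calcium, dip the dried film in 2% calcium chloride containing plasticiser, then rinse and redry.

Check the pH first, since it takes a minute, and see whether the top dose really differs beyond your triplicate scatter. If dry barrier is all you need, reducing the plasticiser should also help.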